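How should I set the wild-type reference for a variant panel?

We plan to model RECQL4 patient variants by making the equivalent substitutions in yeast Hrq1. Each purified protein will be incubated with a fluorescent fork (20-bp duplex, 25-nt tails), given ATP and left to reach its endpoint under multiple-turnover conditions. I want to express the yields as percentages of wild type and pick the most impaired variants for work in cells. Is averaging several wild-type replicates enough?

**Best answer:** Settle the order of addition before collecting replicates. On this fork, your protocol gives wild-type Hrq1 only about half the plateau it reaches when it sees ATP first, even if it is pure monomer. Averaging will just give you a precise value for that lower yield, and every percentage in your panel will depend on it.

Incubate the protein with ATP and MgCl2 at 37 °C for 5 min and use the fork to start. The complete reaction should contain 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Beside it, run your present order with the same batch, concentrations and warming. Expect incomplete unwinding even in the better reaction.

Do the same for each variant. A substitution might change the response to order, so you cannot assume that a factor of two cancels in the ratio. Whether human RECQL4 behaves this way is an open question, which would need its own paired test.

Use ATP-first wild type as your main reference, divide each variant by wild type mixed the same way, and take those impaired in both orders into cells first.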